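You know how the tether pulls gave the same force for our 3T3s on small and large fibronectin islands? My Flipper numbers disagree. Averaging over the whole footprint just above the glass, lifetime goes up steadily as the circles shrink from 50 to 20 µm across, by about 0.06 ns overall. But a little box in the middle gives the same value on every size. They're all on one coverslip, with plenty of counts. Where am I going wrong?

Your footprint average is probably picking up an edge effect. On glass, the outer 1 to 2 µm reads high, apparently because the optical section there includes unadhered membrane, which has a longer lifetime than adhered membrane. A 2 µm rim makes up 15% of a 50 µm circle but 36% of a 20 µm one, so a rim reading about 0.3 ns higher would explain the whole shift. Your central box agrees with the tethers.

- Plot lifetime against distance from the edge in micrometres. If the curves overlap across sizes, only the proportion of rim is changing.
- If small islands have a higher rim value, check a z-stack, since taller cells put more side membrane in the focal volume.

Compare sizes with the outer 2 to 3 µm excluded, and report that fixed-width rim separately. A higher rim lifetime alone needn't mean higher tension, since it persists with actin arrested, and membrane orientation and lipid composition can also affect the reading.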